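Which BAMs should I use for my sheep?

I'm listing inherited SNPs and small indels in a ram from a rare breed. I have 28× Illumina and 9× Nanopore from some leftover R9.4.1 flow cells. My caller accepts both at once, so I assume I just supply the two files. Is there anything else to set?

Supply only the Illumina file, using a short-read model. Thin R9.4.1 coverage contradicts good short reads at repeats, so errors can double or triple, particularly for indels, even with depth-matched training. I'd use both if you had under roughly 15× Illumina, or around 30× Nanopore and an interest in SNPs or duplicated regions. This guidance comes from limited human data, and others' experience is mixed. To check it in your ram, run it both ways and Sanger sequence a random selection of the sites where the calls disagree.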